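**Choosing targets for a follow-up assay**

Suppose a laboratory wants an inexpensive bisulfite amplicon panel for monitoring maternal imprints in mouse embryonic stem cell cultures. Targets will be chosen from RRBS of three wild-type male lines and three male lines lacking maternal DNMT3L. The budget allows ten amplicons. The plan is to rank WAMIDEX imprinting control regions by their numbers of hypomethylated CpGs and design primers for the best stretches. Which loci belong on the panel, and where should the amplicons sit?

RRBS data come from size-selected restriction fragments, so reads fall in patches that take no account of annotated boundaries. At an imprinting control region, one parental allele is methylated and bulk DNA reads about 50%. Maternal imprints require DNMT3L in the oocyte. Stem cells from the heterozygous embryos of knockout mothers therefore show severe loss at maternal control regions and little change elsewhere.

Some of that loss lies outside the catalogued intervals. At Zac1 and Grb10 in these cells, strict overlap with WAMIDEX discards about half to nearly all of the hits. The likely reason is that the catalogue divides or cuts short a continuous imprinted region. Uneven coverage may add to the share by sampling a gap better than the intervals beside it. Either way, a ranking based on strict overlap undervalues these loci and hides useful amplicon sites. The other affected maternal regions are detectable as catalogued.

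The boundaries must therefore be settled before the ranking is made.

1. Compare the genotypes at individual CpGs throughout the genome, with no annotation filter. Begin with a minimum of 20 reads in all six samples, a difference of at least 25 percentage points and q ≤ 0.01.
2. Plot both genotypes at each imprinted locus, showing the intervals, the spaces between them and the DNA on either side.
3. Identify adjoining hits that go from roughly half methylated to very low methylation.
4. Join intervals across gaps containing those hits, and move outer boundaries to include those in the flanks. Leave a boundary alone where its covered neighbours lack the pattern.
5. Record every altered coordinate and recount the hits at each locus.

Allocate the ten amplicons using the recounted ranking, and centre each on a dense cluster of responsive CpGs, including clusters in former gaps or flanks.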